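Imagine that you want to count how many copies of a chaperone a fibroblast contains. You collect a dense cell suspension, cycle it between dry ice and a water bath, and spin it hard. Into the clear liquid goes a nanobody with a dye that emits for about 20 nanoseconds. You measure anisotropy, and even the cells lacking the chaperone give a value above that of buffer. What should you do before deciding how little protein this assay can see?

Ask what else is dissolved in that tube. You removed the debris, but you kept DNA and RNA, and a protein assay will not warn you about them. Long strands can raise viscosity or hold on to a positively charged dye. Either slows the probe, and slow tumbling is exactly what you are counting as binding. You could subtract the offset, but your working range would still be squeezed.

So before you blame autofluorescence, cut up the nucleic acids. Use a Benzonase-type nuclease, supply 5 mM magnesium chloride, and leave out EDTA. Ninety minutes at 37 °C is a reasonable start for 50 million cells per mL. Then spin.

We are not certain which mechanism dominates, or how much your lysate will improve, so check. Put an irrelevant nanobody with the same dye into buffer, digested lysate and mock-treated lysate. Keep increasing digestion until the reading settles, and blot to make sure your chaperone is still intact and soluble. Now calibrate in digested knockout lysate. Your detection limit is 3.3 blank standard deviations divided by the slope.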